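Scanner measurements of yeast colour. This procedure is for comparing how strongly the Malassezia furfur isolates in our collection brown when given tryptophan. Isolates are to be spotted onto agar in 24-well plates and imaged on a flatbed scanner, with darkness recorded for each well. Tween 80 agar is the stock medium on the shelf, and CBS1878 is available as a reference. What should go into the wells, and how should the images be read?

Fill the wells with peptone-free modified Dixon agar, and give every isolate a tryptophan-free well.

1. Combine 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. On plates, CBS14141 browns dose-dependently on this base but looks weak on Tween 80 agar at up to 0.5 mg/ml tryptophan. A scanner can only record the colour that the medium allows.
2. Provide 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan for each isolate, so that a dose response can show.
3. Incubate at 30 °C and scan on days 4 and 8. These are plate conditions, so check growth in the wells.
4. Compare colony and agar darkness with the isolate's zero well, which accounts for colour unrelated to tryptophan.
5. Do not approve the stock agar because CBS1878 darkens on it. That strain browns on both media and cannot reveal false low producers.
6. Enter pale isolates with only Tween 80 images as unclassified, and schedule them for the Dixon base.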